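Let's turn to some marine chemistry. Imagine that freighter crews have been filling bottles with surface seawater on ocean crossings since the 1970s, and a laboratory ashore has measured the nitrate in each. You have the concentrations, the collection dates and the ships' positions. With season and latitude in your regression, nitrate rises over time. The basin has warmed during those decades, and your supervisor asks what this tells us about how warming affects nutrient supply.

These bottles get filled wherever trade takes the ships, and trade changes. Suppose the tracks slide eight degrees of longitude over fifty years, toward water that is 0.15°C colder per degree. Multiply and divide, and you have 0.024°C of apparent cooling each year. If the basin warms by 0.015°C annually, your bottles come from ever colder water in a warming ocean. Latitude and season cannot rescue you, because neither has changed.

So how do you find out? Take a single gridded temperature product and use it twice. First keep only the cells and months with bottles, weighted as in your nitrate analysis. Then keep everything in the basin. Both times, regress temperature on calendar month as a category, centered latitude and year. Put the two year slopes side by side, with their intervals.

They may agree, since this doesn't afflict every survey. If they don't, plot sampling longitude against year to look for a reason. Until you resolve the difference, your nitrate trend belongs to those tracks, and you cannot credit it to basin warming.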